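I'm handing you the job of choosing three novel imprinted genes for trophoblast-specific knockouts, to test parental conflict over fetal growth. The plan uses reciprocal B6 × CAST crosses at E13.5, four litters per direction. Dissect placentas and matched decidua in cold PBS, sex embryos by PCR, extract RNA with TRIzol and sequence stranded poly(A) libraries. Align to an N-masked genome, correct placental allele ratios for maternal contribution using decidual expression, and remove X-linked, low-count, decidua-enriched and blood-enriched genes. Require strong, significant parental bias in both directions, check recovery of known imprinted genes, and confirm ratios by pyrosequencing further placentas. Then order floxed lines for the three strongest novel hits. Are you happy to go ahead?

Reciprocal crosses separate parental origin from strain effects, and N-masking limits preferential mapping of B6 reads. Removing X-linked genes deals with paternal X inactivation in the placenta, while the count filter limits spurious extreme ratios. None of these issues needs further attention.

Maternal tissue is harder, because it supplies the mother's allele in both cross directions and so imitates maternal expression. The proposed correction assumes that maternal cells inside the placenta resemble the dissected decidua. That is reasonable for adhering decidual fragments, and the blood filter helps with circulating cells. However, maternal immune or other cells lodged among trophoblast may differ in both composition and expression. A transcript abundant in those cells, but scarce in bulk decidua and blood, would pass both filters and be undercorrected. If trophoblast barely expresses it, it would appear almost perfectly imprinted.

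Such genes need not be common to matter. Many strongly imprinted genes are already known, so selecting the strongest novel hits enriches for artefacts. Recovering known genes demonstrates sensitivity without excluding these false positives, and pyrosequencing further placentas would reproduce the same contamination. Paternally expressed hits are largely safe, since maternal cells could only weaken their bias.

One precaution is warranted before ordering floxed lines: test any maternally biased finalist in placentas from F1 mothers mated to inbred males. In conceptuses homozygous at the candidate locus, RNA carrying the mother's untransmitted allele must come from her own cells, which measures contamination for that very gene. Heterozygous littermates then show whether maternal bias persists beyond that contribution. Only candidates that pass should be ranked alongside the paternal hits. It is uncertain whether any finalist will fail, but the present design quite clearly risks a trophoblast knockout of a gene expressed mainly by the mother.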